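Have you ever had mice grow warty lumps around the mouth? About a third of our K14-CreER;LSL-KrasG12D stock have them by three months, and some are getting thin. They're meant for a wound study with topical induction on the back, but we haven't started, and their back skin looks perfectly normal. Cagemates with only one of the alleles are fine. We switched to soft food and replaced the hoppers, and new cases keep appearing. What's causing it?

These are almost certainly oral papillomas caused by leaky CreER activating Kras without tamoxifen. K14 is expressed in the lips and oral lining, which are particularly sensitive to oncogenic Kras, while back skin often stays normal until wounded. Their restriction to double carriers argues against hoppers or infection, and the thin mice are probably struggling to eat.

Accidental tamoxifen exposure is the other possibility, so check whether cases track with shared cages, bedding or equipment. Confirm the diagnosis with histology and PCR for the recombined Kras allele in a lump, testing back skin alongside it.

Have your veterinarian examine affected mice, including inside the mouth. Continue soft food, weigh them twice weekly, and euthanize those that cannot eat or reach your weight limit. Maintain the alleles in separate stocks, cross them only for experiments, keep CreER hemizygous, and start at about seven to eight weeks, when back skin is also in its resting hair phase.

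Include wounded, vehicle-treated double carriers, housed separately, since wounding can bring out silent recombined clones. Use a small dose of topical 4-hydroxytamoxifen and let it dry before regrouping, because grooming carries it to the mouth. If those controls grow wound tumors, you will need a tighter driver or local viral Cre.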